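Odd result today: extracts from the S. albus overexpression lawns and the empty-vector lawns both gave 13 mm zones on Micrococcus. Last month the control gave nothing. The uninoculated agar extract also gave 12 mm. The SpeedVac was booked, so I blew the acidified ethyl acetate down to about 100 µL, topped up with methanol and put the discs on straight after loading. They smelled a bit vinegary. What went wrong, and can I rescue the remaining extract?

The zones almost certainly come from residual acid, probably helped by leftover solvent. The uninoculated agar extract gave nearly the same zone, so the activity comes from the preparation, and the vinegar smell points to acetic acid. It evaporates much more slowly than ethyl acetate, so stopping at 100 µL concentrated it, and the wet discs carried it onto the lawn along with ethyl acetate and methanol. This run tells you nothing yet about the overexpression strain.

The remaining extract is probably fine. Treat all three samples identically:

- Take them completely to dryness in the SpeedVac or under nitrogen, at no more than about 30 to 35 °C.
- If they still smell of vinegar, add a few hundred microlitres of methanol and dry again. For stubborn acid, evaporating with a little toluene or heptane in the fume hood works better.
- Redissolve in methanol at the same concentration as last month.
- Load about 20 µL per disc and let the discs dry for 20 to 30 minutes in a sterile dish before placing them.

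Run the agar blank, a methanol-only disc and a known antibiotic on the same plate. If you can spare it, keep a little untreated blank to run alongside, since a zone that disappears after drying confirms the cause. Spotting some onto damp pH paper is an even quicker check for acid.

Once the blank and empty vector are clear, any zone from the overexpression extract is meaningful. If the dried blank still inhibits, redissolve a portion of each sample in ethyl acetate, wash with a little water and dry again. Avoid bicarbonate unless you know your product is not acidic, because it could pull the compound out too. Should all activity vanish, extract fresh lawns before calling it negative, as the product may have degraded in the acid. Until you can dry them, keep the extracts at -20 °C or colder.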